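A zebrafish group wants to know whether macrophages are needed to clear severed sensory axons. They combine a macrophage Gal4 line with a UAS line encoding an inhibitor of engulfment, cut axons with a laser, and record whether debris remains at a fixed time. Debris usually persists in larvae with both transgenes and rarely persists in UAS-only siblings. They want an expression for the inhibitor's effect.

Let b be the probability of persistent debris in ordinary larvae. Let u be the increase caused by the UAS stock, d the increase caused by the driver stock, and e the increase caused by expressing the inhibitor. If these roughly add, the three genotypes give:

- UAS-only larvae have U = b + u.
- Driver-only larvae have D = b + d.
- Experimental larvae have E = b + u + d + e.

The sibling comparison yields E − U = d + e, which credits the inhibitor with everything the driver does. The term d can dominate: in fly pupae, repo-GAL4 by itself can halt dismantling at half or more of neuromuscular junctions. Support for that figure is slim, and fish need their own measurement.

Raise driver-only larvae with the very first clutches. When u is small, E − D approximates e. Since either stock could be the troublesome one, use:

**Excess persistence = E − max(D, U).**

Obtain its confidence interval by resampling whole larvae. Because E cannot exceed 1, the excess cannot exceed 1 − D, whatever the sample size. A large D therefore calls for backcrossing or another driver.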